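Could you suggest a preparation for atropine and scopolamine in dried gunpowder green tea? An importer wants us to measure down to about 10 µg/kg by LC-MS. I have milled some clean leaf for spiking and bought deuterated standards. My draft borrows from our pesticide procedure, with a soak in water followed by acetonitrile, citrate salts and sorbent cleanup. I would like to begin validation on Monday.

Take the soak out of your draft, because it can cost you a substantial part of the signal. Citrate leaves both compounds protonated, so they probably linger in the water you throw away.

Instead, combine 2.5 g of dry leaf, your deuterated standards and 20 mL of acetonitrile. Vortex, then shake for a full 30 minutes. Mix in about 1.6 g of the citrate salt blend, centrifuge and clean up. Evaporate 5 mL and reconstitute in 250 µL of methanol before filtering.

This advice rests on little replication, so test it before Monday. Using equal acetonitrile volumes, prepare soaked and unsoaked blanks spiked before extraction (A) and afterward (B), plus a matching solvent standard (C). From uncorrected areas, calculate A/B for recovery and B/C for the matrix effect. The deuterated compounds disappear along with the analytes, making corrected recovery look excellent either way. Keep the soak only if the raw figures justify it.

Finally, check a naturally contaminated tea against acidified aqueous methanol extraction, since spikes may come out more easily.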